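A kinase assay is supposed to show whether an enzyme puts phosphate on a protein. I've been reading that a substrate made in E. coli can carry phosphate beforehand, probably from the bacterium's kinases. Antibodies see old and new alike, whereas labelled ATP reveals only the addition.

My other reading concerned attaching foreign sugars to proteins in E. coli K-12. It makes no O-antigen surface sugar itself, yet remnants of that pathway can leave most of the protein unmodified, possibly by competing for precursors. Neither host is as empty as its users think.

Now for my own job.

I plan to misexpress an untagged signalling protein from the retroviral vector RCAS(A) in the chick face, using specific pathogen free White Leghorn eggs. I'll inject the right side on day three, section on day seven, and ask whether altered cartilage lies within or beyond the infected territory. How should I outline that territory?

I too am counting on an empty host, and would take its products for mine. Chickens inherit proviruses that can make Gag, the standard marker, without releasing virus, much as K-12 retains part of a pathway. Like the pre-existing phosphate, that Gag would inflate my signal, so an effect at a distance might look local.

Certified embryos often have these clone-like patches, and flockmates differ. Neither a few blank embryos nor a blank left side would clear a patch on the right.

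I can't readily delete the remnants, as one can in K-12, so I need my equivalent of labelled ATP. That is the subgroup A envelope, the inherited ones being E. I'll titrate anti-A serum from 1:5000 on infected and uninjected sections, with a secondary-only control, and fall back on a subgroup-specific gp85 probe.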